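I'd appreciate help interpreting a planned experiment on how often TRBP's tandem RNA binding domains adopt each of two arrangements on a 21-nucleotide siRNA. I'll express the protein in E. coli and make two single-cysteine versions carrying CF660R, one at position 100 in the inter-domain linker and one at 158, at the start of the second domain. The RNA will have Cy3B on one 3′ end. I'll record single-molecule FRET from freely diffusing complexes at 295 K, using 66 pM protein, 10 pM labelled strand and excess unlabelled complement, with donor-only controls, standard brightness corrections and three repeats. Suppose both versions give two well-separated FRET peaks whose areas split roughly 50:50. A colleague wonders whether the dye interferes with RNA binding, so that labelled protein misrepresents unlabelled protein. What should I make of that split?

The natural reading is that bound TRBP adopts two arrangements about equally often. With brightness corrections applied and donor-only events excluded, the peak areas approximate the populations, and well-separated peaks imply that each arrangement generally lasts longer than the roughly millisecond transit through the focus.

Your colleague's concern would matter if the dye favoured one arrangement over the other. Simply weakening binding would give you fewer complexes and more donor-only bursts, but it would leave the ratio between the two bound states unchanged. To mislead you, the dye would have to turn an unequal native split into an equal one, and do so to the same extent from two positions 58 residues apart. One is in the flexible linker and the other is at the edge of a domain, so they have different surroundings and are unlikely to make equivalent contacts. A clash or sticky interaction at either site should make the two versions disagree, and even a bias of roughly 0.4 kcal/mol would shift 50:50 to about 2:1.

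The agreement between your constructs therefore makes dye interference an unlikely explanation. I would report two roughly equally populated arrangements, with uncertainty taken from your three repeats, corresponding to a free-energy difference near zero at 295 K. That is also physically sensible for domains that mainly recognise A-form helix shape and have little reason to prefer one orientation along the duplex.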